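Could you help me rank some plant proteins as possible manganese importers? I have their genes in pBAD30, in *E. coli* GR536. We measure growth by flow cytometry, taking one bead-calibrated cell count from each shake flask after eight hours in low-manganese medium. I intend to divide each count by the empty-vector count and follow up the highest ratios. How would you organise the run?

Validate your denominator first. Empty pBAD30 promotes lysis by the ϕ80 prophage in GR536, and cloning into it can relieve that, inflating ratios without any manganese uptake. A single count cannot reveal this history.

Include flasks with no plasmid and with an inactivated gene. Follow early OD600 at six-minute intervals on a linear scale, watching for stalls under 0.25, and titre supernatants taken then on a sensitive strain. Use the inactive-gene culture as your denominator once it matches the plasmid-free host without collapsing. Pursue only advantages specific to manganese shortage.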